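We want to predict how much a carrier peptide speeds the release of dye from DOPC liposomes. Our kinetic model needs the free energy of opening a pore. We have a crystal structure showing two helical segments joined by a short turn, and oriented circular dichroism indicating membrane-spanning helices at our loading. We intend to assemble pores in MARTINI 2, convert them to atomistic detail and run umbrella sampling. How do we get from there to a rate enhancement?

With similar prefactors, the enhancement in pore opening is roughly exp[(ΔG_bare − ΔG_peptide)/RT]. At room temperature, every 6 kJ/mol therefore matters about tenfold.

Now trace ΔG_peptide backward. It comes from windows lasting about 50 ns, which inherit their conformations from the coarse-grained model. That model obeys your secondary structure assignment. Copying the turn removes helical dihedral restraints, letting peptides enter as U shapes. These stabilize pores less and can take microseconds to straighten. The profile can thus look converged while lying tens of kJ/mol too high, shifting your rate by orders of magnitude.

It follows that the assignment must describe the pore-bound state, so make every residue helical. The atomistic peptide can still bend.

Hold the nucleation coordinate, the smoothed fraction of transmembrane slices containing water or phosphates, at 0.7 for 5 µs to recruit peptides. Advance stepwise to 1 and equilibrate each window for 500 ns before backmapping. Obtain both free energies by weighted histogram analysis.

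These energies lack experimental validation, and results vary between laboratories. Check yours by counting U shapes before and after backmapping.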